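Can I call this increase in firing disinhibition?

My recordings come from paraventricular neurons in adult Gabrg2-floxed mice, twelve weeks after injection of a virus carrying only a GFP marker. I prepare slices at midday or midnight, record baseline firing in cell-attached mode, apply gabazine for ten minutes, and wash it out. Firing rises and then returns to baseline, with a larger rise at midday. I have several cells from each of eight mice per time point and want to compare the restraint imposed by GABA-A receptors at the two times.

Yes, the usual reading applies. You would need to worry about a hidden lesion if these neurons had spent weeks without normal inhibition. Delivering Cre to adult floxed mice can do that: the cells look disinhibited at four weeks, may die by eight to twelve, and leave only survivors to record. That design requires histology through the endpoint.

Your virus carries only GFP, so γ2 was never deleted. Inhibition stayed intact until a ten-minute drug application, and you measured the response immediately. You do not need a survival series or a gene replacement line for this question.

Subtract baseline firing from firing in gabazine for each cell, using equal, stable time windows. Compare those changes between midday and midnight with a mixed model that includes mouse as a random effect, or average within each mouse and compare the two groups of eight. Report baseline rates, washout and the confidence interval for the difference. A larger rise at midday supports stronger net GABA-A restraint on firing at that time, under your slice conditions.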